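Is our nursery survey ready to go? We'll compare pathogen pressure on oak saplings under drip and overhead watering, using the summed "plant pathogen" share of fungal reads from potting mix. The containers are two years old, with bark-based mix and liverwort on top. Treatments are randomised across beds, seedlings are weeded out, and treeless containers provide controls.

Bed position would worry most people, but randomisation covers it. What remains is a sum that accepts more than your target, and so can exaggerate it unevenly. Silicone pollutant samplers do this by absorbing contaminated fat along with the pollutants, in amounts that differ among organs.

Here, liverwort parasites might be the extra load, making one watering method look worse for oak. That's only a suspicion, extended from limited evidence about moss in grass pots.

Add a host check first. A single fungus on an overlooked plant could produce most of your effect, and neither weeding nor absence from treeless containers would exclude it. Look up the hosts of the taxa driving the difference, and reanalyse without the dominant one and any specialists on other plants. If liverwort is implicated, sequence it and oak tissue separately to see which carries the fungus.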